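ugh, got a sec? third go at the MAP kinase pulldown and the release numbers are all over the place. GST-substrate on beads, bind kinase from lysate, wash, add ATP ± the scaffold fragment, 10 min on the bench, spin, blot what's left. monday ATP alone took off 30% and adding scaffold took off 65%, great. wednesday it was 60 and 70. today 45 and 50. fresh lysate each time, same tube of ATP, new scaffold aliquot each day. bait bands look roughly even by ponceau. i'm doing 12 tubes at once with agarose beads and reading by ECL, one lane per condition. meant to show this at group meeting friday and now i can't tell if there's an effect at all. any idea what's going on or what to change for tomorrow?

My bet is timing and temperature. Scaffold wins all three times, but ATP alone swings from 30 to 60%, and handling twelve tubes on the bench makes ten minutes pretty elastic. Uneven bead loss and single ECL lanes add noise that Ponceau won't reveal.

Tomorrow, load and wash one bead batch, then split it with a cut tip. Run buffer, ATP and ATP plus scaffold in triplicate, using fresh ATP with magnesium. Use a 25 °C block for five minutes, stagger the starts, and separate each on schedule, ideally through spin filters. Blot supernatant and beads, with fluorescence or unsaturated exposures, and calculate released over total.

For Friday, show all three paired results plus the new run, and call it suggestive. If the triplicates still overlap, do a time course next. If ATP alone stays high, washing may be stripping the kinase's ADP, hiding any scaffold effect on ADP release. That's untested here, so compare with and without 10 µM ADP preloading in magnesium buffer, releasing at 16 °C with 100 µM ATP.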